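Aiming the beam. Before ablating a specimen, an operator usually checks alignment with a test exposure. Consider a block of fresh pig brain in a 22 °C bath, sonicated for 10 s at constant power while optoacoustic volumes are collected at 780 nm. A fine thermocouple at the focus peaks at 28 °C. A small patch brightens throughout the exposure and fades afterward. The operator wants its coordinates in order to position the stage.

A hasty report that called the fading patch a lesion would mistake cooling for damage. A falling signal suggests coagulation when it follows a rise and begins while the ultrasound is still on. In that circumstance, increased scattering probably reduces the light reaching the core, and the brightest tissue may lie outside it. Lesions are then sought as interrupted heating curves in shells around the focus.

This specimen reached only 28 °C, far below coagulation temperatures. Its optical properties are essentially unchanged, and its brightening reflects the temperature dependence of the Grüneisen parameter. The conventional reading is therefore correct.

Calculate (S − B)/B for each voxel, where B is the median before exposure and S is the average of the final few heated frames. Mask voxels with weak baselines, smooth lightly, and use the coordinates of the maximum to position the stage. Confirm that distant tissue shows no change.

Reports of the downturn at ablative power are mixed, and it may not be universal. Check it against histology before relying on it for subsequent exposures.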